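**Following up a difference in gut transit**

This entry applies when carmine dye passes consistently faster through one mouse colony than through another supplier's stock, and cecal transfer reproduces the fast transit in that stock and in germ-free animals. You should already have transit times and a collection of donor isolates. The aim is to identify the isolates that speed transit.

Most people would first put each isolate into germ-free mice or the slower stock. Either can miss a true driver, since the cecal material may have supplied companion species that neither host carries.

1. Find an antibiotic that abolishes fast transit in the donor colony. Sequence feces to confirm that candidates fall while other bacteria persist, because those survivors may be the companions.
2. Verify that transit stays slow after withdrawal for the full assay, since natural recovery would mimic a hit. If no drug passes, use pools and leave-one-out mixtures in the slower stock.
3. End treatment so that the drug does not kill the inoculum, then give these mice one isolate per group daily for eight days.
4. Give saline to untreated and antibiotic-only donor-colony mice, because they fix the two ends of your scale.
5. Report (isolate − antibiotic-only) / (untreated − antibiotic-only) to show how much of the trait returned.
6. Replicate hits, as this design has little validation across traits. Only then use germ-free mice to ask whether a hit acts alone.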